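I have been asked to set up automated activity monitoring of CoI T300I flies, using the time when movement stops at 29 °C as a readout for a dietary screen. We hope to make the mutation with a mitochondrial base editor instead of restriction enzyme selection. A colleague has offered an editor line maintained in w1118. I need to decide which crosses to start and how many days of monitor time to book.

Changing the editing tool does not change what this mutation needs in order to kill. The original flies also had leucine at CoIII position 109. With proline, which is usual in laboratory flies and occurs in w1118, T300I carriers stay active. If I simply use my colleague's females, I could spend weeks recording healthy animals and leave the diets nothing to rescue.

I therefore cannot book five-day runs yet. I will get whole mtDNA coding sequences from our cultures and line them up against the original mutant's. The mothers must come from its lineage, or from the nearest match homoplasmic for leucine. The editor will enter through fathers, and I will breed onward from daughters. Backcrossing to leucine males afterward would not repair a bad choice.

Assuming the edit works, I will establish homoplasmic lines, resequence for both residues and stray edits, and give them the same nuclear background as unedited donor controls. One trial monitor at 29 °C comes next. Should the flies still be walking after day five, I will inspect CoIII. Any proline line can stay as a suppressed comparison while I start again with leucine mothers.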